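**Testing whether a ligase requires a transmembrane sequence**

In HeLa cells, the overexpressed viral ligase MIR2 downregulates human CD86 with an all-valine transmembrane segment as well as it does wild type. Yet some single substitutions in the native segment cause strong resistance, even conservative ones that preserve surface expression and sensitivity to another ligase. Reading such mutants as lost essential contacts overstates what the ligase requires.

Resistance depends on the surrounding sequence: a leucine-to-valine change that protects alone gives no protection within polyvaline. Altered helix tilt, new interactions or relocation might explain this, but none has been shown. MIR2 might instead make a loose contact that polyvaline also satisfies, so dispensable side chains do not mean the segment plays no part.

Point mutants can mark a real requirement, as they do for human MARCH1, which barely downregulates polyvaline CD86. Whether they mislead with other substrates, other ligases or endogenous expression is not established.

When mapping recognition of a single-pass protein, replace the whole segment before claiming a requirement.

1. Substitute polyvaline of equal length, keeping the flanking regions. In CD86, replace the 19 residues between W248 and W268.

2. Include juxtamembrane residues in any scan, since MIR2 depends on extracellular D244. Five outside and three inside is workable. Transmembrane hits sharing a helical face are a clue to recognition, but not a general signature.

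3. Express the ligase for two days, using 500 ng/ml doxycycline for an inducible construct, and measure surface staining by flow cytometry. Susceptibility is 1 − (log P − log B)/(log M − log B), where P, M and B are geometric mean fluorescence with ligase, without ligase and in untransduced cells. For a resistant control, remove the ubiquitin-accepting cytoplasmic tail but keep the membrane anchor, as a stop at W270 does in CD86.

4. Compare wild type, polyvaline and one resistant mutant, with and without ligase. If polyvaline stays susceptible, do not call the changed residues required. If it reaches the surface but resists, confirm that another ligase still acts on it and add candidate residues back. If it expresses poorly, draw no conclusion and change scaffold.

Adding back one important residue may restore only about a sixth of wild-type downregulation, so do not dismiss a small rescue. Polyvaline also leaves native valines unchanged, so hits there could be real lost contacts. A second scaffold such as polyleucine, though untested, is the first thing to try for those positions.

If you cannot test a replacement, report only that particular substitutions impair downregulation, and claim no sequence requirement.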